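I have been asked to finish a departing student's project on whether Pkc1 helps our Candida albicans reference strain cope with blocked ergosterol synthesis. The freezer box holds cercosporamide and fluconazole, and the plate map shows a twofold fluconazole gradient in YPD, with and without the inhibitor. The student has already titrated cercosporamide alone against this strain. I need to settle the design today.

My first question is whether this inhibitor suits this particular drug. The mention of ergosterol makes me pause, because terbinafine acts on that pathway, and cercosporamide can give a false negative with it. It reportedly even shields hypersensitive mutants from terbinafine, so for that drug I would order staurosporine.

The plate map says fluconazole, though. Sharing a pathway does not mean sharing an incompatibility, and cercosporamide is an established enhancer of fluconazole. I can keep the design and benefit from the more selective compound.

From the student's titration, I will pick the highest dose that leaves about 90% of growth. I will run both gradients, making sure some fluconazole concentrations inhibit by less than half on their own, and read OD600 after 48 hours at 30°C. After subtracting blanks, I will divide each series by its own fluconazole-free wells and find the lowest concentration that cuts growth by 80%. If cercosporamide lowers that value, I will report it as support for Pkc1 involvement.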